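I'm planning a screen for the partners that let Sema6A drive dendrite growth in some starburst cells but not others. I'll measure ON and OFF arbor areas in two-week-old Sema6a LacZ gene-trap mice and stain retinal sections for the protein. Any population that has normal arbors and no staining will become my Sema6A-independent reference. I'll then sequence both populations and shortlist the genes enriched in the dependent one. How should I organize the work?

First test your reference population in a verified germline deletion, because the whole shortlist depends on it. OFF starburst cells look normal in the LacZ trap, yet deleting Sema6a nearly halves their arbor area at two weeks. ON cells are defective with either allele. Your design would therefore label a dependent population independent, and could discard the partners that both use. The trap probably retains some function, though background, age or sampling could also account for the difference.

1. Cross a floxed male to a Sox2-Cre female, backcross the deleted allele to C57BL/6 for five generations, and intercross. This is slow, so start now.
2. Confirm protein loss in homozygotes by western blot, with a validated antibody or tag and a positive control.
3. Measure ON and OFF arbors in deletion homozygotes and wild types. The case for deletion comes from the defect it exposes, without a matched test against the trap. If you still want to use the trap, include its homozygotes with the same background, age and labeling.
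4. Switch to the deletion if its defects are stronger. Use either allele if they are equally defective. If both look normal, report no defect under those conditions. Don't substitute RT-qPCR for this comparison: it can find leftover normal transcript, but a blank result leaves an active fusion protein possible.
5. While the mice breed, image the dendrite side of each cell body as well as its middle. A cell can look negative centrally and positive near its dendrites.
6. Follow expression across development with a tagged allele or single-cell RNA sequencing. Antibody staining can miss the protein in OFF cells. Both alternatives detect expression there, although this advice rests on no direct comparison with the antibody.

Design the screen around a requirement shared by ON and OFF cells, and keep candidates expressed in both on your shortlist.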